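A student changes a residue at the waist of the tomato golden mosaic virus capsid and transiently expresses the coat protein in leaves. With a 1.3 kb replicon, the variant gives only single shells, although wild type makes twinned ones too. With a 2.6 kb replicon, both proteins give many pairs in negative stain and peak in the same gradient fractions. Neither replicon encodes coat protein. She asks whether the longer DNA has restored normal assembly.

The variant forms pairs only with full-length DNA, the very condition that also produces doubles.

**Question 1. Why do her observations fall short of showing rescue?**

A double is two distinct isometric shells, and it can form without a working geminate interface. Shared DNA probably tethers them, though this is inferred. Doubles band like geminates because buoyant density depends chiefly on the proportions of protein and DNA.

**Question 2. How should she read the micrographs?**

She should fix her criteria on wild type and score coded images of identically handled samples. Only pairs divided by a straight, full-width line are geminates (G). Two rounded outlines without it make a double (D). After recording singles (I) and setting ambiguous particles aside, she calculates G/(G + D + I) and G/(G + D).

**Question 3. Which outcome would answer her question?**

True geminates at the control's frequency would support rescue. Only doubles and singles, beside a control containing geminates, would mean that the variant builds shells but cannot fuse them at either DNA length.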